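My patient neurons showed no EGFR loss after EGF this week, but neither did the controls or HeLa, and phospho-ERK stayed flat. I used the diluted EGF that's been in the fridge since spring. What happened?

Your EGF has almost certainly gone off. Dilute EGF loses activity and sticks to the tube over months in the fridge, especially without carrier protein. Flat phospho-ERK even in HeLa suggests the receptor was never stimulated, so this run says nothing about your patient neurons.

Here is what I'd do before using more of them:

1. Reconstitute a new vial according to the datasheet, typically at 100 µg/mL. Make single-use aliquots with 0.1% BSA in low-binding tubes, store them at −80 °C, and dilute on the day.

2. Serum-starve HeLa for 4 hours or overnight, then compare no EGF, old EGF and fresh EGF at 100 ng/mL. Use that high dose because low doses favor receptor recycling. Give one extra well 10 to 20% serum for 10 minutes to activate ERK independently of your EGF.

3. Lyse on ice with fresh protease and phosphatase inhibitors at 0, 10 and 120 minutes. Blot for phospho-ERK, total ERK and EGFR. Fresh EGF should give strong phospho-ERK at 10 minutes and clear receptor loss by 120.

If fresh EGF works and the old doesn't, you have your answer. If only serum works, check the dilution arithmetic and try another lot. If nothing raises phospho-ERK, look at the baseline: strong bands everywhere suggest inadequate starvation, while absent bands point to the antibody or lysis buffer.

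For the neuron repeat, withdraw growth factors for 2 to 4 hours and collect at 0, 10, 60, 120 and 240 minutes. Add about 25 µg/mL cycloheximide 30 minutes before EGF so new receptor doesn't mask the loss, and pretreat one late sample with 100 nM bafilomycin A1 to confirm that the loss is lysosomal.

Meanwhile, check the time-zero neuron lanes on this week's blot. Mature neurons often express little EGFR, and if that band is barely visible, DQ-BSA will serve you better.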